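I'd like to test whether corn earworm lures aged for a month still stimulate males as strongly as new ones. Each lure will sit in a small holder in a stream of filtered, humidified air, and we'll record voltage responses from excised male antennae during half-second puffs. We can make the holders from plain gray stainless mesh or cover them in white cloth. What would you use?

Choosing a housing for an attractant can mean choosing a visual signal as well, because animals often combine sight with smell to find a source. In the field, earworm males appear to use brightness against foliage, and wire traps wrapped in white cheesecloth catch more than bare gray ones.

That effect requires a moth with eyes, making its way toward something it can see. Your detector is a detached antenna. It responds to the odor delivered to it, and the holder's brightness cannot raise or lower that response.

Use the plain stainless mesh, which is easy to clean. Give each lure its own holder, keep airflow and puff length constant, and present old and new lures in random order with time for recovery. Include the usual clean-air blanks and a reference stimulus, and compare the two ages within each antenna.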